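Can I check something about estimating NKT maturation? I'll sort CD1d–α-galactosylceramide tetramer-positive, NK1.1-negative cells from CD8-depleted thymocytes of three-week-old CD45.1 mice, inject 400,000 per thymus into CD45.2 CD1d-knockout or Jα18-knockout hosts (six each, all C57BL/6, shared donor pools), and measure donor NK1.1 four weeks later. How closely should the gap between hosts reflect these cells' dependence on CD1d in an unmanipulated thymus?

Let's begin with the sort. Tetramers were developed to identify conventional T cells, and sorting with them assumes that labelling leaves later behaviour intact. Here we are attaching a strong agonist to the very receptor under study. However, both hosts receive identically labelled cells, so that pulse alone cannot create a gap. To erase one, it would have to replace weeks of CD1d contact. Cold staining followed by rapid loss of bound tetramer makes modest narrowing more plausible.

Transfer into a knockout also assumes that we aren't restoring the missing molecule, and our donor thymocytes do express CD1d. But 400,000 cells among roughly 100 million, with only some engrafting, should provide little contact compared with a CD1d-positive thymus.

Finally, we assume that NK1.1-negative means immature. Some of these cells are already NKT2 or NKT17 cells, but young C57BL/6 thymuses contain plenty of true precursors, and shared pools give both hosts the same mixture.

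We should therefore expect the gap to be a reasonable, approximate measure of continued CD1d dependence, especially as both hosts lack resident invariant NKT cells. NK1.1 acquisition should be lower, though not absent, in CD1d knockouts. This measures the requirement after positive selection, since our cells encountered CD1d before sorting.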